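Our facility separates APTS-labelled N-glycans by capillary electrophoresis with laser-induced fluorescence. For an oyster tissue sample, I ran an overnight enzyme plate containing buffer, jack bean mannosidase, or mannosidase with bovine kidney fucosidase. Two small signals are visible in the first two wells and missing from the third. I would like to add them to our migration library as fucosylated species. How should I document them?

Electropherograms like these record the work of every enzyme in a well, including impurities. Fucosidase purified from bovine kidney may include as much as 0.2% or so of β-N-acetylglucosaminidase. Given all night, it could remove the GlcNAc protecting a minor glycan's mannose arm, after which mannosidase degrades it. Your pattern can thus arise without fucose, whichever instrument reads the plate.

Run another plate with glucosaminidase, mannosidase and fucosidase in individual wells, plus a buffer control. If your signals move with glucosaminidase, they bear terminal GlcNAc. Since they might have fucose as well, send undigested glycans for LC-MS and distinguish a 146.06 Da fucose increment from a 203.08 Da GlcNAc increment. Enter them as fucosylated only if the compositions agree.

The contaminant's role is inferred, and preparations differ, so include a well containing your fucosidase and a GlcNAc-terminated standard lacking fucose. Match the sample's amount, enzyme dose and time. If the standard loses GlcNAc, repeat with recombinant fucosidase. Until then, keep both library entries provisional and quantify from the buffer well.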